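This guidance is for using PR-957 (ONX 0914) to estimate β5i's share of chymotrypsin-like activity in mixed proteasomes. The usual approach takes the lowest dose that blocks immunoproteasome and assigns whatever survives to standard proteasome. However, in purified 20S proteasomes from engineered human cells, the single intermediate (β1–β2–β5i) needs a higher dose for full inhibition than the immunoproteasome or double intermediate (β1i–β2–β5i).

The two intermediates together can make up 30–50% of proteasomes in healthy liver, kidney and small bowel. In such tissue, the usual dose could make you overestimate standard proteasome activity and underestimate that of β5i-containing particles. The error would equal the single intermediate's share of activity multiplied by the fraction left uninhibited.

One possibility is that having β1 in place of β1i alters the β5i site. Alternatively, another subunit, such as β1, may do some of the cleaving, in which case more inhibitor would not reveal missed β5i activity. Another subunit probably contributes with oxidized calmodulin, whose degradation by the purified single intermediate is only partly inhibited at 1 µM and only slightly more at 10 µM. High doses can also inhibit standard β5.

To check your dose, titrate PR-957 with your own substrate on purified standard proteasome, immunoproteasome, single intermediate and a known mixture of standard and single intermediate. Add a β1 inhibitor to a parallel single intermediate series to see whether the resistant activity depends on β1. One way to obtain the single intermediate is to purify it from standard-proteasome cells overexpressing β5i, confirming complete replacement of β5 by mass spectrometry.

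If the immunoproteasome dose falls short, first try a dose that blocks the single intermediate while sparing standard proteasome, and confirm that it recovers the intermediate's share of the mixture's activity, calculated from each component assayed alone. One starting condition is 1 µM, pre-incubated for 30 minutes at 37°C. If no selective window exists, or the remainder yields to the β1 inhibitor, measure β5i directly with an activity probe.

Repeat the check for each protein substrate, since a peptide calibration need not carry over. For tissue, lysates, intact cells, 26S or PA28-bound proteasomes and other species, take the cheap precaution of calling the remainder "PR-957-resistant activity", and confirm its source before building costly work on it.

Keep the usual dose when single intermediates are absent or it already blocks them. Otherwise, default to titrating with the single intermediate included, and raise the dose only as far as standard proteasome is spared.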